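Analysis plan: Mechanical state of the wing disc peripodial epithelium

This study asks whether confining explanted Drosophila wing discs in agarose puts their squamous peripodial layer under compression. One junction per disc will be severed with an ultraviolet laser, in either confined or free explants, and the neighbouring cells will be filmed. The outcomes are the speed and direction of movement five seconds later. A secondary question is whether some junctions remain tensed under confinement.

Eligibility. Direction alone will not be accepted as evidence of tension. Nuclei in flat cells can lie beneath junctions, and in the amnioserosa their injury is associated with outward movement. Pooling all cuts could therefore understate compression and create a spurious tensed subset. Discs will carry both cadherin-GFP and histone-RFP. A stack acquired just before firing must show no nucleus, from any cell, within the damage zone defined in pilot work.

Blinding. An assessor unaware of the movement will score nuclei in post-cut stacks. Cuts with nuclear damage will be reported outside the primary analysis.

Outcomes. Particle image velocimetry vectors pointing within 90° of the direction to the cut will count as inward. We will give speed and inward fraction per disc, alongside uncut and known tensed controls.

Validation. Because the association comes from a single tissue, additional cuts will intentionally overlie nuclei, and direction will be cross-tabulated with hit status.

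Interpretation. Residual tension will be considered only if outward movement recurs without nuclear damage. Inward movement can also reflect leakage, wound contraction or lost cell support, so we will seek bulging in live cross sections before claiming compression.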